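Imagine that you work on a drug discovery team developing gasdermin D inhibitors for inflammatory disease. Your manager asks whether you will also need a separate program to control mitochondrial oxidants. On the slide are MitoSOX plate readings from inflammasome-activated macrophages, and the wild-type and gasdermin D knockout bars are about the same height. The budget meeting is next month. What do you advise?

Repeat the assay with and without 5 mM glycine before anyone commits that money. Those bars add up light from whatever cells remain. Knockouts tend to persist, whereas wild-type cells burst, so equal bars could conceal much more ROS in each wild-type cell.

Why glycine? Because it stops the bursting and leaves your drug target, the pore, functioning. Put it in an hour ahead of the stimulus, and keep it there while you stain, wash and read.

Then show that it worked. Collect medium before staining and measure lactate dehydrogenase, an enzyme whose release reports rupture. You want wild-type release down near the knockout's. If it stays high, ease off the stimulus. Don't skip this, because the approach has had little testing across triggers.

Now express each reading relative to its matching unstimulated control. If wild type pulls ahead with glycine, your inhibitor might lower mitochondrial oxidants by itself, and you should test that next. If the bars stay level with lysis matched, you have a better case for the second program.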